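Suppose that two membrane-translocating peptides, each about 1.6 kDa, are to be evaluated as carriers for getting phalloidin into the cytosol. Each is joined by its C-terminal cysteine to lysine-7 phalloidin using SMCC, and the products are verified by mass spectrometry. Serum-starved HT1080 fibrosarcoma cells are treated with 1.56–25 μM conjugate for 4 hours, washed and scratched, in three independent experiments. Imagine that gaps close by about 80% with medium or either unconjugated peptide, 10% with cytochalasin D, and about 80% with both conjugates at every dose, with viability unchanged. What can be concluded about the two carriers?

Gap closure depends mainly on migration, which needs actin turnover. Enough phalloidin in the cytosol should stabilise filaments and slow it. Cytochalasin D shows that this assay can detect actin disruption, and 80% closure leaves plenty of room to see inhibition. If neither carrier delivered anything, I would expect exactly these results, since phalloidin enters these cells poorly by itself.

Could delivery have succeeded while the attachment silenced the cargo? SMCC is not cleavable, and mass spectrometry establishes identity rather than activity. However, residue 7 points away from the main actin-binding surface and is the usual attachment site for dyes and other bulky groups. A flexible 1.6 kDa peptide might weaken binding somewhat, but phalloidin starts with roughly nanomolar affinity and cellular actin is present at tens of micromolar or more. Affinity would probably have to fall by a hundredfold or more to hide substantial delivery. That seems unlikely at this position, and competition with fluorescent phalloidin for F-actin would settle it if needed.

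That abundance of actin also sets a detection threshold. A small amount of delivered phalloidin could occupy too few sites to affect movement, so I cannot equate normal closure with zero entry. Washing is less worrying, because phalloidin bound inside cells should be retained and readily rebind. Material held in endosomes would give no effect, but that is a real failure of cytosolic delivery.

I conclude that neither peptide delivered enough phalloidin to the cytosol to impair HT1080 migration after four hours at up to 25 μM. Poor cytosolic delivery is the likeliest explanation, and both are ineffective carriers for this cargo under these conditions. The data do not rank them, exclude trace entry, or show that they cannot translocate alone or with other cargoes.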